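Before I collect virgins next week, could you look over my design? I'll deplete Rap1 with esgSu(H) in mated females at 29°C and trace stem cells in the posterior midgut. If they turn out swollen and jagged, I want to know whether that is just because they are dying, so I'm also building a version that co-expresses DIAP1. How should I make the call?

People usually call whatever still differs from ordinary controls independent of apoptosis, but DIAP1 alone enlarges these stem cells, and larger cells are more jagged with or without it. That enlargement is known for one line, so run yours with the same driver and no RNAi, beside age-matched driver-only flies. Count swelling as persistent only if the combination exceeds DIAP1 alone, and treat equal swelling as unanswered. Compare outlines both at similar sizes and across all cells. Collect enough virgins for that extra cross next week.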